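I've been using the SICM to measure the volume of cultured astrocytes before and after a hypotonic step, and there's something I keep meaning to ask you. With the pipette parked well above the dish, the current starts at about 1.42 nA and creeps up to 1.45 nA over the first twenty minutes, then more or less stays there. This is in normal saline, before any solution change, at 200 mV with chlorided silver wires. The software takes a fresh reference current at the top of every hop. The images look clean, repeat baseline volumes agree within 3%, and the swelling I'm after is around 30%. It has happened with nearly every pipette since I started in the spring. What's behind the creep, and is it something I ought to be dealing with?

That creep is harmless, and you don't need to correct it. It's about 2%, and because the software takes a fresh reference at every hop, the setpoint follows it. The change within one hop is negligible, and your 3% repeatability against 30% swelling shows that the measurement is working.

The likeliest cause is the saline settling to the temperature of the rig. Conductivity rises about 2% per degree, so one degree of warming would explain it. The other ordinary cause is the silver chloride electrodes settling, since a 4 mV shift on 200 mV gives the same change. Evaporation fits less well because it wouldn't level off.

If you're curious, check the current at 0 mV at the start and after twenty minutes. A shift of about 30 pA points to the electrodes, while a steady zero points to temperature. I'd only rechloride the wires or investigate further if the drift stopped levelling off, became jumpy or came with worsening baseline repeats.

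Expect a much larger fall in current at the hypotonic step if you dilute the salt. The fresh reference handles that too, but let the exchange finish before scanning, and keep both solutions at the same temperature. Including a patch of bare dish in each frame lets you remove any vertical drift from the volumes. Otherwise, carry on as you are.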